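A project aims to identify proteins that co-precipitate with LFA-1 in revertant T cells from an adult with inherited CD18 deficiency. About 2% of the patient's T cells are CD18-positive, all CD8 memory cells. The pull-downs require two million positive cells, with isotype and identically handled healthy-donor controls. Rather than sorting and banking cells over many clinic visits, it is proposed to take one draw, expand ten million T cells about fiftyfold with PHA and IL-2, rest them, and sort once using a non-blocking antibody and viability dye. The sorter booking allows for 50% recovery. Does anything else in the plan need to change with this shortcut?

Ten million T cells at 2% contain 200,000 revertants. A fiftyfold expansion would make that ten million, and the sort would return five million, comfortably above your two million. But that calculation assumes the revertants grow as fast as the culture as a whole, and the bulk count is set almost entirely by the other 98%.

There is reason to doubt that they will. Revertants confined to the CD8 memory compartment of an adult may be a few clones that have been dividing in response to antigen for years. Such cells can be terminally differentiated, responding poorly to PHA or dying after activation while less differentiated cells take over. Restored LFA-1 could instead give them an advantage through adhesion and costimulation, but their persistence in the patient doesn't tell us which effect will win in a flask.

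The margin is also smaller than it looks. You need four million positive cells before sorting, which means twentyfold growth, or 0.8% of the final culture. Falling just one and a half doublings behind would leave you short, even though the culture looked healthy and reached its target size.

The other concerns are reasonably covered. Activation can alter LFA-1's partners, but resting the cells and treating donor cells identically gives you a fair comparison of cultured cells. The non-blocking antibody limits interference with ligand binding, the dye excludes dead cells, and sorting losses are already budgeted. None of these, however, protects against the revertants being outgrown, and you would discover that only on sorting day.

So before committing the main draw and the booking, run a small aliquot of patient cells through the exact expansion and rest, counting viable CD18-positive CD8 cells at the start and end. If they expand comfortably more than twentyfold, go ahead with the single draw. If they don't, return to sorting and banking across visits.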